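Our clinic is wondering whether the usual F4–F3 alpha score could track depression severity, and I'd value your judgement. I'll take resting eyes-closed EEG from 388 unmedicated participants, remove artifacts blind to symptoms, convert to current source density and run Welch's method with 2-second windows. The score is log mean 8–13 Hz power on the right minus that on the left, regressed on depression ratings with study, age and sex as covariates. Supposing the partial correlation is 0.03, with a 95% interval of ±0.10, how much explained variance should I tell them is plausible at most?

The interval runs from −0.07 to 0.13, and squaring the end farther from zero gives about 1.7%. For that ceiling to mislead, something would have to weaken a real association in a way that blind cleaning and covariate adjustment cannot reveal.

One candidate is the scoring itself. Averaging 8–13 Hz at two mirror-image sites could dilute an asymmetry confined to a narrow band or located differently in each hemisphere. However, alpha power is usually dominated by the individual's peak, which this band generally captures. More decisively, the clinic is asking about the usual F4–F3 score. Any signal that the score discards would also be unavailable in clinical use, so this limits claims about other EEG measures without biasing the estimate for this one.

Another candidate is measurement noise, since a single recording and a symptom rating are both imperfect. With rough reliabilities of 0.7 and 0.85, correcting the upper limit gives a correlation near 0.17, or about 3% of variance. Reaching even 10% would require the two reliabilities to multiply to about 0.17, which is implausibly poor for ordinary resting recordings and established scales. The clinic would also be using imperfect measurements, making the uncorrected figure the relevant one.

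The clinic can be told that the score plausibly explains at most about 1.7%, or just under 2%, of the variance in severity remaining after study, age and sex are accounted for. The best estimate is about 0.1%, and zero is compatible with the data. That is too little to gauge severity in similar patients, although change within a person was not directly tested.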